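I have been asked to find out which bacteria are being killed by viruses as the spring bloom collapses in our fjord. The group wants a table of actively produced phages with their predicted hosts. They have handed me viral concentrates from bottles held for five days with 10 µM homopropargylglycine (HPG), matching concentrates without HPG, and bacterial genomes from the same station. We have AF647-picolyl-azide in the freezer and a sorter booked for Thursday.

Host predictions need contigs, and I only get contigs from particles the sorter can see. Virions barely clear its noise, so my habitual half-hour click, which is fine for bacteria, could silently drop active phages from the table.

I will therefore allow six hours, with oxygen excluded and very little dye. After three PBS washes on 100 kDa filters, I will use argon-bubbled solutions to make 250 µL containing 0.1 µM AF647-picolyl-azide, 0.5 mM CuSO₄, 2.5 mM THPTA and 25 mM each of fresh sodium ascorbate and aminoguanidine. The tubes will stay nearly full, closed and dark at room temperature. This can raise brightness while lowering background.

That long in copper makes me nervous about the DNA, but argon preserves Cu(I) and should restrain damage, and I only need amplifiable template.

I must wash, add SYBR Gold, refrigerate and sort within 12 hours, gating against identically clicked no-HPG material. Six hours is not a proven optimum, so I will first try both durations on labeled and control aliquots, accepting 30 minutes only if it separates them adequately.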